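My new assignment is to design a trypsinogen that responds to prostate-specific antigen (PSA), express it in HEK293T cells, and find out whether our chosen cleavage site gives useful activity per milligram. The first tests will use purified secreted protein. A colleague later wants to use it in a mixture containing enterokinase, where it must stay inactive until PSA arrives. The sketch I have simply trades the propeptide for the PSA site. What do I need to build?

I have two questions to answer, and the sketch alone could mislead me on the first, which is whether the site works. Taking away the acidic propeptide can cut post-activation activity to around a quarter. To judge the site fairly, I need signal peptide, entire propeptide, PSA site and mature trypsin, joined so that PSA uncovers the N-terminal isoleucine.

The second question is what my colleague can use. Enterokinase still activates that design, so it can only be my benchmark. For the mixture, I'll remove the enterokinase site and try a non-cleavable spacer. Its benefit isn't established, since nobody knows whether spacing is what the acidic segment provides.

That makes three constructs, including the sketch. Each gets a C-terminal His tag and a secretion blot. I'll treat equal amounts with 10 μg/mL PSA at 37°C, checking cleavage and Vmax at four hours and onward to 24, beside untreated and enterokinase-treated samples. If all fail with PSA, I'll turn to a free peptide. Otherwise, I'll hand over the most active version that stays off in enterokinase.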